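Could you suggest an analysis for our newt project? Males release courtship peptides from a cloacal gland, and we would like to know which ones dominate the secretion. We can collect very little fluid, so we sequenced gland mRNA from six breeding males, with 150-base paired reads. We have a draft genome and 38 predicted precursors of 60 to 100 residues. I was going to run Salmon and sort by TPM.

Base your ranking on coverage of the coding sequence (CDS). With precursors this small, a long, deeply covered 3′ UTR can supply most of the TPM, lifting a minor peptide towards first place.

1. Map with a splice-aware aligner and correct the 38 CDS annotations against the alignments.
2. Calculate depth as aligned bases between start and stop codons divided by CDS length. Count mate overlaps once, share multimappers fractionally, and merge paralogues you cannot distinguish.
3. For each male, divide by the total of all coding genes' depths and multiply by a million. Rank the six-male means.
4. Plot coverage for the leaders and anything far from its Salmon rank. Look for reads across the mature peptide. If a tall UTR block explains the difference, trust the CDS result.
5. Compare 3′ UTR-to-CDS depth ratios among similarly sized transcripts. High ratios throughout a poly(A) library suggest degradation.

The correction is reasoned but unbenchmarked, and RNA cannot reveal peptide processing or stability, so save your fluid for mass spectrometry.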